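Recognition depends on some small feature, and variants without it get recorded as nothing. That connects two things I've been reading.

One concerns vinculin, a protein that helps cells adhere. Antibodies meant to show all of it overlook phosphorylated vinculin in the cytoplasm of developing mouse heart, possibly because it folds differently. Accepting only what they stain throws away real signal.

The other concerns heparan sulfate, a cell-surface sugar chain. Deleting an enzyme that adds 3-O-sulfate can abolish binding by the probe antithrombin, although most 3-O-sulfate survives in motifs that the probe ignores. A subset has been mistaken for the whole.

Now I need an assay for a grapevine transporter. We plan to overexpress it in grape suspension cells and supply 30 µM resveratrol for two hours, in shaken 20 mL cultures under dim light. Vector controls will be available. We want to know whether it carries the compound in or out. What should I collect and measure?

I could easily build an equally selective probe. A resveratrol peak would be my antibody or antithrombin, and since plant cells often glycosylate phenolics, stored glucosides would be my overlooked variants. I'd underestimate the cells' contents, perhaps unequally between lines. Unlike those cases, mine is about movement, so I must account for the outside as well.

The error could exceed a simple undercount. With fraxetin in tobacco cells, an exporter can leave more free compound inside but far less of the dominant conjugates, and so resemble an importer. Whether that happens in grape needs checking.

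I'll profile fed and unfed controls by LC-MS for derivatives and endogenous background. Then I'll feed cultures of equal density, filter them, and freeze cells and medium at once. Using parent and glucoside standards, I'll add up all forms as moles in cells (C) and medium (M), and compare C + M with the dose, allowing for background. With comparable recovery, I'll infer export if C/(C + M) falls and the medium gains, and import if the reverse holds.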